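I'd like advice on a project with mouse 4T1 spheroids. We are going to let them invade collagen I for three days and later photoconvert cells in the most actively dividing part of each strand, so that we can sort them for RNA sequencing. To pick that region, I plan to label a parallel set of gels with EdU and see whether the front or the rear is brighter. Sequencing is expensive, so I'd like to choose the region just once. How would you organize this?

Your choice of a dividing region rests entirely on a marker of DNA synthesis. In 4T1 strands, S phase is enriched at the rear, and the ratio of G2 to S cells rises toward the tip. EdU could therefore send you to the rear without showing that division is concentrated there. Do not simply switch to the front, either, because 4T1 leaders show no excess of mitoses. Different labs obtain different profiles, so measure yours before paying for sequencing.

1. Prepare the parallel gels on several separate occasions. Use 4.5 mg/mL collagen I and three days of invasion for both these and the sequencing gels.
2. Add 10 µM EdU for 2 hours at 37 °C, then fix in 3.7% formaldehyde without delay.
3. Permeabilize in 1% Triton X-100 and develop the EdU signal. Follow with an antibody to phospho-histone H3 and a nuclear stain.
4. Count individual cells instead of measuring brightness. Work back from the leader through at most eight cells, treating positions 5–8 as one group.
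5. Keep scoring until each group contains enough mitoses to compare. Put most of your effort here, since only a small share of cells will be in mitosis at fixation.
6. Express each marker as a fraction of the cells in its group. Divide the mitotic fraction by the EdU fraction, and see whether that ratio grows toward the tip in each preparation.

If the two profiles agree, go ahead and pick the region by EdU. If they disagree and the mitoses have a reproducible peak, photoconvert at that peak. If the mitoses are evenly spread, there is no most actively dividing region to collect. In that case, sample both front and rear, and frame the sequencing as a comparison of positions that differ in DNA synthesis.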